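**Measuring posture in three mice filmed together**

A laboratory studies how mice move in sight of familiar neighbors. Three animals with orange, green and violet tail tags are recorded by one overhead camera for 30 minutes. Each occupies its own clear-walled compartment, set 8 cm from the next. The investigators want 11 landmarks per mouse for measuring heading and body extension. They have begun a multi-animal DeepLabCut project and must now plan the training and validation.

The choice of project depends on whether bodies overlap in the image. Multi-animal DeepLabCut detects landmarks, assembles them into individuals and links the individuals across frames. During close contact it loses points and confuses identities, and further labeling helps little. For a fixed, visually distinguishable group that often overlaps, a single-animal project with separately named parts for each individual can recover more correct points.

Here, the compartments keep the mice apart. No animal can touch or cover another, so there is no crowding to disrupt assembly, and restructuring the project would offer little. The investigators should continue in multi-animal mode.

1. Keep `multianimal=True`, and list three individuals, the 11 shared landmarks and a skeleton.
2. Extract frames from several sessions, covering walking, turning, grooming and rearing in every compartment.
3. Label the visible landmarks of all three mice in each frame. About 200 frames make a reasonable first round.
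4. Train the network, analyze the videos and stitch the tracklets into three tracks. Match each track to its mouse by compartment.
5. Hand-label scenes excluded from training. Accept a prediction when its identity and landmark are right and it lies within a distance small enough for the heading measurement.
6. Compute target match, the correct points divided by all ground-truth points, and prediction match, the correct points divided by predicted points. Rely on target match, since it also penalizes omissions.
7. Add frames showing poorly tracked postures and retrain until held-out accuracy levels off.
8. Inspect sudden jumps and implausible body lengths, watching for reflections in the clear walls.

Heading can then be calculated from the direction of the neck-to-nose vector, and body extension from the distance between the nose and the tail base.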